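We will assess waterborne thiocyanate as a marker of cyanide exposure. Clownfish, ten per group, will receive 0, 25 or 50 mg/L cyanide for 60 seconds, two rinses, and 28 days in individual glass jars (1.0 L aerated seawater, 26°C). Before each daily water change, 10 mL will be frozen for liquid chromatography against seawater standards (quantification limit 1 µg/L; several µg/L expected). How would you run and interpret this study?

A misleading negative with clean controls and good standards would point to thiocyanate disappearing before sampling, since fresh standards never spend a day in a jar. However, thiocyanate is nonvolatile, binds little to glass and tolerates freezing. Microbes would have to remove most of it within 24 hours, which is unlikely in clean jars with daily changes.

A misleading positive could come from carried-over dip solution, but two rinses should dilute this greatly, and cyanide would still need converting to thiocyanate.

The remaining concern is supply. Several µg/L in one litre requires only several micrograms, roughly plausible for a small fish early on. Sustaining that for 28 days would require around 100 µg, which is hard to reconcile with a survivable dose, so later negatives should be expected.

The study can run as planned. Include pre-exposure samples, a 5 µg/L spike held for 24 hours in used tank water, and complete water changes. Multiply each control-corrected concentration by 1.0 L to obtain daily output. An early, dose-related rise that then declines would support the marker and define its detection window under these conditions. Values below 1 µg/L would mean net release below about 1 µg daily, without excluding exposure.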